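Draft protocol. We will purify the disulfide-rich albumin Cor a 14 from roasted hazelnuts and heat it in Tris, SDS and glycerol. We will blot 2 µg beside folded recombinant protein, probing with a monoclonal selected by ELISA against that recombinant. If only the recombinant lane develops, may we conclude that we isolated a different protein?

Comments. Identity here rests on one recognition site, validated only in a reference version. Other versions may not offer that site, and then go unreported. In the cattle bacterium Mycoplasma bovirhinis, primers based on the reference strain overlook a divergent copy of a drug-target gene for just this reason.

Your hazelnut protein might similarly escape an antibody chosen on the recombinant, and you would throw away a correct preparation.

There is a close precedent. For unknown reasons, monoclonal 1C4 can miss Ara h 2 from roasted peanuts unless it is reduced, while detecting non-reduced recombinant. Your buffer has no reductant either. This is only a suspicion for hazelnut, and some antibodies need intact disulfides, so test it before concluding anything.

1. Prepare both proteins with and without 75 mM DTT.
2. Heat at 95 °C for 10 minutes and load 2 µg, keeping the conditions apart.
3. Blot one gel and stain a duplicate with Coomassie.
4. Adopt whichever condition reveals the natural protein. If neither does, try a polyclonal before rejecting its identity.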